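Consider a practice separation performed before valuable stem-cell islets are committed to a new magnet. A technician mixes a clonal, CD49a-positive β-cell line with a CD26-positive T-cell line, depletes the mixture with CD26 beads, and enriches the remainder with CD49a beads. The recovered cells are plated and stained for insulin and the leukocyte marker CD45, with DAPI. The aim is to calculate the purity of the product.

When the input is stem-cell islets, δ cells may be recovered with β cells. The evidence is mixed, so those preparations should be checked by staining for insulin and somatostatin together. This mixture, however, consists of two known lines and has no δ population to carry over. Insulin and CD45 therefore cover the relevant cell types. Count several hundred well-separated cells, and divide the insulin-only count by all DAPI-positive cells to estimate purity. Report the CD45-positive fraction as residual T cells. The panel needs no alteration for this run.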